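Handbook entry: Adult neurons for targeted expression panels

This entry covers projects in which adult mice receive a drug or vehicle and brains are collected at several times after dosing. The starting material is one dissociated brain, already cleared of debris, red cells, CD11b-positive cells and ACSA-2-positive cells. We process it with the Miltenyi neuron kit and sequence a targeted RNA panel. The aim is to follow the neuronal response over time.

Complete a pilot before dosing. The cocktail sometimes gives 90% purity or more and sometimes lets endothelial cells or oligodendrocytes through. Their transcripts can create a false time course, and a targeted panel may lack the markers to reveal them.

1. Centrifuge for 10 minutes at 300 × g and 4°C. Resuspend in 80 µL of ice-cold DPBS containing calcium, magnesium and 0.5% BSA, so that labeling occurs in a small volume.
2. Incubate with 20 µL of non-neuronal cocktail for 5 minutes at 2–8°C to tag unwanted cells with biotin.
3. Add 20 µL of anti-biotin MicroBeads directly, and allow 12 minutes at 2–8°C to make those cells magnetic.
4. Dilute to 500 µL and load a rinsed LS column on the magnet. Keep the effluent and two 1 mL washes, because neurons remain unbound.
5. Record cell number and RNA mass, because recovery spans tens of thousands to hundreds of thousands of cells, sometimes more.
6. Run RT-qPCR for neurons (Map2, Tubb3), endothelium (Pecam1, Cldn5), oligodendrocytes (Olig2), other glia (Aif1, Gfap) and pericytes (Kcnj8, Rgs5). This is the deciding step, since passing through a column does not establish identity.
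7. If endothelium remains, repeat with 10 µL of CD31 MicroBeads at step 3 to retain it in the same pass. Do not expect this to clear pericytes. If oligodendrocytes remain, try removing them with anti-O4 MicroBeads before step 1.
8. Verify any change on a divided suspension, pooling brains if necessary, because support is limited and findings differ among labs. Each cycle gained in Ct(Cldn5) − Ct(Map2) represents about a twofold drop in relative endothelial signal. Adjust bead volume as needed while watching for neuronal loss.
9. If RNA is below the panel's input requirement, use a single low-input preparation across all time points, so that library chemistry cannot masquerade as a drug effect.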